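Several deletions into a protein region all destroy activity, and the hurried conclusion is that the region is essential. Yet deleting it entirely can bring some activity back, possibly because the partial cuts left a piece that jams the rest. In general, neither a partial loss nor a total loss reliably predicts the other.

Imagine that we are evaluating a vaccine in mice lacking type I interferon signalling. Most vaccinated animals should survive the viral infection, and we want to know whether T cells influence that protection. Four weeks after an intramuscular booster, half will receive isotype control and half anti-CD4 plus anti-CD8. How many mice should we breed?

Before calculating, notice that we have included only total loss, so harm done by a remnant has no chance to appear. Our equivalent of the half-deleted protein is a mouse with one subset left. Unlike the protein mapper, we lack the partial cases, and could credit antibodies alone however many mice we used.

Combined depletion can spare animals that either single depletion would endanger. Findings vary between models, and after vaccination this is only a possibility to check. So breed for four simultaneous groups, adding each antibody alone. If control survival is 67%, 80% power with three corrected comparisons takes roughly 25 per group for a fall to 20%, or 70–80 for a fall to 40%. Keep them for about three weeks, to compare weight recovery and late viral clearance.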